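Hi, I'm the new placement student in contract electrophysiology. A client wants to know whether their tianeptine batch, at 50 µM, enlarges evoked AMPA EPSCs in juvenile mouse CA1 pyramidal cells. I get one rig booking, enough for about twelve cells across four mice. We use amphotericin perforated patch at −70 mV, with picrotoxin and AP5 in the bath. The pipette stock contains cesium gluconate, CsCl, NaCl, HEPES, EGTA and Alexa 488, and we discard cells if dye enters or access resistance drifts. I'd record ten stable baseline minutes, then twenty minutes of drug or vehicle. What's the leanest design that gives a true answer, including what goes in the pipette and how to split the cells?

With only twelve cells, we should first ask whether our method could hide a real effect. Tianeptine may act through intracellular kinase signalling, which whole-cell dialysis could weaken. Amphotericin pores pass small monovalent ions while retaining nucleotides and proteins, so we need no ATP or GTP, and the EGTA stays in the pipette. Rupture would change that, but the dye reveals it. Continuing perforation could mimic enlargement, which our access criterion covers.

What we are really trusting is that a bigger inward current means stronger transmission at the synapses we stimulate. Tianeptine is an opioid agonist, so it could quiet interneurons and change the response through disinhibition. Picrotoxin has already removed the GABA-A contribution, though, and cesium suppresses postsynaptic potassium currents. A presynaptic change remains possible, but would still count as the enlargement the client asked about. The stronger worry is that disinhibited CA3 can fire recurrently and add polysynaptic current to our measurement. A cut between CA3 and CA1 deals with that risk at no cost in cells.

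Could we skip vehicle, since each cell has its own baseline? Ten stable minutes cannot guarantee another twenty, so we need time-matched controls, and an even split gives the most precise comparison. Both treatments should appear in every mouse so that animal differences cannot pose as drug effects. Washout may be incomplete, so each recording needs a fresh slice.

We'll keep the pipette stock, with amphotericin added as usual, and record six tianeptine and six vehicle cells on your schedule, one per slice, with CA3 cut away. Randomize three cells per mouse, alternating 2:1 and 1:2 splits. Compare baseline-normalized amplitudes over the final five minutes between groups, accounting for mouse, and report the confidence interval. We can be fairly confident of detecting a large enhancement, though a small one could escape us.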